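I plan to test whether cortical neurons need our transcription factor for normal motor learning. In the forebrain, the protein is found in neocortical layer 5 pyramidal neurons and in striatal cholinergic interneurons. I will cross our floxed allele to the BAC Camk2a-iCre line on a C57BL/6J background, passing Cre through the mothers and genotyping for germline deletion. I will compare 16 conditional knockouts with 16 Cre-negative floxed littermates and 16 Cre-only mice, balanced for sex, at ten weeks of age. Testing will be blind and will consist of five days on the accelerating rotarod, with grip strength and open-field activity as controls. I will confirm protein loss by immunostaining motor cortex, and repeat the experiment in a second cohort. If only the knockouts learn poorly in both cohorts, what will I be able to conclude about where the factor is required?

The factor sits in two forebrain populations, and either could plausibly affect rotarod learning. Layer 5 neurons carry cortical motor output, while cholinergic interneurons regulate striatal plasticity. Any claim about location therefore rests on which cells lose the protein.

The other explanations are reasonably covered. Cre-only mice address transgene effects, floxed littermates provide the baseline for the allele, and maternal transmission with genotyping guards against germline deletion. Grip strength and open-field activity should expose gross weakness or inactivity. A second cohort makes chance unlikely, but it will reproduce the same deletion pattern, intended or not.

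I have been treating Camk2a-iCre as a cortical driver, although it recombines broadly in the forebrain, including hippocampus and striatum. Deletion in hippocampal cells or medium spiny neurons should not matter, since they lack the protein. Cholinergic interneurons express little CaMKII alpha, so they may well be spared. But that is an inference from the endogenous gene in adults. A BAC transgene need not follow it exactly, and even brief, weak Cre expression can delete an allele permanently. Staining only motor cortex would leave me unable to tell whether I had removed the factor from one population or both.

A Cre reporter would not fully resolve this, because floxed loci differ in how readily they recombine. The protein itself is the better test, and I already have the antibody and will have striatum in the same brains. I also need to count the interneurons, since cells that died or lost their marker after deletion could leave a misleadingly normal set of survivors.

As planned, the result would show that normal rotarod learning requires the factor somewhere in the cells this driver targets. I will therefore co-stain dorsal striatum for the factor and choline acetyltransferase in knockouts and controls, scoring interneuron density and the fraction retaining protein, before committing to the cohorts. If both are preserved, I can be fairly confident in attributing the deficit to cortical neurons, most likely layer 5, though not to motor cortex specifically. If the interneurons are affected too, I will report a probable forebrain requirement, with cortex and striatum unresolved.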